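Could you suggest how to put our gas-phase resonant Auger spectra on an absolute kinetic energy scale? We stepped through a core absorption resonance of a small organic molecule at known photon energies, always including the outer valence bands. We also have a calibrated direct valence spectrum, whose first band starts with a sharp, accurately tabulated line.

Use whichever band changes shape least on resonance. Nuclear motion in the core-excited state redistributes vibrational intensity, so your sharp origin may become unidentifiable, and mistaking a neighbour for it raises kinetic energies by a tenth of an eV or more.

At every photon energy, overlay each isolated valence band on its direct counterpart at matched resolution. Take the steadiest band's prominent peak, reading its binding energy, BE_ref, from the direct spectrum and its position, KE_ref, from the resonant one. Add (hν − BE_ref) − KE_ref to that axis. If no band is stable, use a calibrant gas.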